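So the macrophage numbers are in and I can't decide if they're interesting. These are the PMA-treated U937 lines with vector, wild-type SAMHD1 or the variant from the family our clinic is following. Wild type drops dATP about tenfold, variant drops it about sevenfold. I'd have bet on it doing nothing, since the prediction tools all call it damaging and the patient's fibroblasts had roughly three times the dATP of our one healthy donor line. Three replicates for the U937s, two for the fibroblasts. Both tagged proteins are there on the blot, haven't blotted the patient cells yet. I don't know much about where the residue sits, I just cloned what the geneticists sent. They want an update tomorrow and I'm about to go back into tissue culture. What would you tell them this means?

I'd tell them: "The variant retains substantial ability to lower dATP when expressed in U937 cells. We haven't established a difference from wild type, but this assay could miss a partial defect. The higher dATP in patient fibroblasts is preliminary, and we're checking their SAMHD1 protein next. These results don't yet classify the variant as benign or pathogenic."

Tenfold and sevenfold mean about 10% and 14% of the dATP remains, a gap that could easily be noise with three replicates. It's still worth pursuing, and I see three main possibilities:

- Overexpression is masking a partial defect, which is my best bet. Excess protein may compensate for poor stability, assembly or catalysis and push dATP close to its floor. Even an allosteric mutant that looks dead as a purified protein can still lower dNTPs when overexpressed, though this varies between systems and may not hold in nondividing U937s. To check, compare both proteins at several matched, lower levels with an inducible vector, using primary macrophages or THP-1 as an expression guide and the catalytic mutant H206A/D207A as an inactive control.
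- The fibroblast difference is unrelated to the variant. Growth state alone can shift dATP more than threefold, and you have only one donor. Repeat three times with at least three control lines at similar passage, both cycling and quiescent, with cell-cycle profiles.
- The variant spares dNTPase activity. It could be harmless, as prediction tools often overcall, or affect another function such as replication fork processing. Pursue that if the titration looks normal and the genetics remain convincing.

The quickest useful experiment is blotting patient fibroblasts beside controls at matched confluence, so set up spare dishes while you're in tissue culture today. Low protein would suggest instability or an RNA defect, including missplicing that your cDNA construct would bypass, and RT-PCR would be the follow-up. Normal protein would make the titration the priority.

Tomorrow, ask the geneticists about zygosity, the second allele, segregation, population frequency and any interferon signature, since SAMHD1-related Aicardi-Goutières syndrome is recessive. Have them map the residue on the tetramer structure too, because an interface or allosteric change can leave the catalytic site intact, making masking by overexpression more plausible.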